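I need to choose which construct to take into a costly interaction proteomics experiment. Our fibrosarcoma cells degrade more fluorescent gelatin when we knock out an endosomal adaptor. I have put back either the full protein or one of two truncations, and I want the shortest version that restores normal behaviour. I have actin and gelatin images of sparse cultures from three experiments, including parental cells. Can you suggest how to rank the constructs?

Your choice depends on what counts as rescue. A truncation could restore degradation beneath cells while leaving the release of protease-bearing vesicles abnormal. Degradation away from cells can change much more, so under-cell scoring could approve the wrong construct, and a pooled score could disguise partial rescue.

1. Confirm that all lines had matching density and incubation time. More cells can produce more distant spots, and the calculation below does not correct for this.
2. Threshold actin and fill holes. Subtract this mask from the field to get cell-free area.
3. Count dark spots blind, labelling each as inside or outside. If you automate, validate one threshold and size limit against manual counts, including small spots. Where spots merge, use degraded area in each compartment.
4. Score a coverslip incubated without cells to estimate false spots.
5. For each line and experiment, calculate 100 × degrading cells ÷ all cells, inside spots ÷ degrading cells, and outside spots ÷ cell-free area. A degrading cell is one with underlying spots.
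6. Track the lines on the same gelatin every 10 minutes for 16 hours. A construct that merely slows cells could reduce footprints and mimic rescue. If lines with more distant spots are no faster, travel is an unlikely explanation, though more active cells could still leave more marks.
7. Examine serum-free conditioned medium by zymography and immunoblot, loaded by cell count. Look for the candidate protease and CD63 at distant spots and in pelleted vesicles. Then deplete the protease and repeat all three readouts.

Take forward the shortest construct that matches the full protein on every readout the knockout altered. If a truncation rescues only one compartment, it has not restored normal behaviour. The size of this split in your cells cannot be predicted, and if distant spots never exceed the blank, you can rank on the under-cell measures alone.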